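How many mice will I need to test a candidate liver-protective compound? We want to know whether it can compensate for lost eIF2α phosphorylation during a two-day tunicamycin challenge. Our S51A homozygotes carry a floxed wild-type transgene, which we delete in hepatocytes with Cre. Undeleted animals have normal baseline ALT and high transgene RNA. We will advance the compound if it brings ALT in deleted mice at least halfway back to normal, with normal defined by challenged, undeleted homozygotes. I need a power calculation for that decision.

First redefine normal using challenged, Cre-negative heterozygous littermates that carry the transgene. Your undeleted homozygotes may make little wild-type protein despite all that RNA, and can suffer fatal liver injury under ER stress. Halfway to their ALT could be a trivial benefit, giving you the wrong sample size and advancing a weak compound.

This weakness is known from a single line, so check yours. Pilot heterozygous and homozygous carriers, with and without Cre, across both days, with frequent observation and humane endpoints. Keep undeleted homozygotes out of the benchmark unless their phosphorylation, CHOP induction, liver injury and survival match the heterozygotes'. Fix the sampling time before any group deteriorates, probably within 24 hours. Keeping two days may require piloting less tunicamycin.

At the chosen time, let D be mean log ALT in deleted homozygotes and H that in the heterozygous controls. Your halfway effect on this scale is d = (D − H)/2. With standard deviation s, you need roughly 16s²/d² mice per arm to distinguish that effect from vehicle with 80% power at a two-sided 5% level.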